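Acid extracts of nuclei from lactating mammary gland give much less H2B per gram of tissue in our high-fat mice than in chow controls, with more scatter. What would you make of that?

I would suspect tissue composition or nuclear recovery before real H2B depletion.

1. High-fat glands often contain more fat and less epithelium, so fewer nuclei per gram. Normalize to DNA and check histology.
2. Nuclei may be trapped in the fat cake, which would also explain the scatter. Rehomogenize that layer, pool the pellets and wash with 0.5% Triton X-100 before extracting.
3. Retained milk adds variable weight. Standardize lactation day, litter size and time since nursing.

To distinguish these, measure DNA and blot SDS-solubilized H2B in whole homogenate. Lower DNA per gram with normal H2B per DNA means dilution by fat or milk. A deficit appearing only after extraction means preparation losses, and if those persist, use whole SDS lysates.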